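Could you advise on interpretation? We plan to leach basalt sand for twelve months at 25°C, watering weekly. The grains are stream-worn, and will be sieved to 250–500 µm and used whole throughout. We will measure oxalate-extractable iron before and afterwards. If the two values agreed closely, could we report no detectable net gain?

Yes, though subtracting a starting value always invites a question: does the reference produce a signal that the samples lose? Supposedly blank materials can be active, as when a decayed nitric oxide donor suppresses receptor responses in brain slices, probably through breakdown products.

Freshly crushed basalt can yield more to oxalate than weathered basalt, driving the subtraction negative. That probably comes from newly broken surfaces and grinding dust, which leaching removes. Your grains were worn in a stream and are never crushed, so they have no such grinding background to lose.

Go ahead with your comparison. Extract both sets identically, subtract reagent blanks, and express the yields per gram of dry sand. Report final minus initial with its confidence interval, as the net change in oxalate-extractable iron.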